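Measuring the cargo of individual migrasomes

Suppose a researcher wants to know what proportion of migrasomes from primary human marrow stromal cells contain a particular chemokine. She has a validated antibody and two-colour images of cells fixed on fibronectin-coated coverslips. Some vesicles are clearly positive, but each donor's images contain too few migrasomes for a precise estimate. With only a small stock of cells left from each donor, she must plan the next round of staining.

The precision of a cargo estimate depends on having enough migrasomes, and that supply depends on the coating. Fibronectin seems natural because it supports migration. Stromal cells, however, also leave fibres and migrasomes when their margins retract without any travel. Selecting a surface for migration neglects this source.

Poly-L-lysine is therefore worth considering, and it generally leaves more migrasomes per cell than fibronectin, collagen IV or laminins. Firmer fibre attachment is the likely reason, though the contributions of formation and retention remain unsettled.

Begin by coating glass with poly-L-lysine at 5 µg/cm². Divide the required mass by the coating volume to obtain the concentration. A wetted area of 4 cm² needs 20 µg, or 40 µg/mL in 0.5 mL. Grow well-separated cells from passages 3–5 in low-glucose DMEM containing 10% fetal calf serum. Use paraformaldehyde to fix them at roughly 24 hours, as attached counts can decline later.

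Next, outline the membranes with fluorescent wheat germ agglutinin and capture the full circumference of every cell. Identify migrasomes along fibres, at forks and at ends, including early triangular forms and mature rounded ones. Tally detached vesicles apart, and verify a sample with TSPAN4 because the lectin is not specific.

The coating preference rests on little evidence and should be confirmed before scarce cells are committed. Set it against fibronectin at 5 µg/cm² in three independent experiments. Per replicate, use over 150 cells for the proportions bearing fibres and bearing migrasomes, and over 50 for median counts. The advantage should appear every time.

Finally, divide chemokine-positive migrasomes by all migrasomes scored for each donor, keeping the coating constant. Cargo cannot be assumed identical across surfaces, so claims about migrating cells or physiological matrix require fibronectin or laminin-411.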